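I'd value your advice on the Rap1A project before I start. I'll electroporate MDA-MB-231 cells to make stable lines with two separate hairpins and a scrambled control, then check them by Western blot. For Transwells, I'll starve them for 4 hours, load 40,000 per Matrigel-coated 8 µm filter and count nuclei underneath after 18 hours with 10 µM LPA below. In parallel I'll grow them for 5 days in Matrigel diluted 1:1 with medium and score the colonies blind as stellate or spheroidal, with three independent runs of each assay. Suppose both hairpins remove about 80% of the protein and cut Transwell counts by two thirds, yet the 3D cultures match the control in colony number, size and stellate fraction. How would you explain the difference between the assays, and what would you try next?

Let's put what each assay demands side by side. The Transwell was designed for cells that attach, sense an attractant and cross a barrier within hours. Our starved cells must follow LPA, pass through Matrigel, squeeze through a pore and remain attached underneath. Stellate scoring was developed for lines that extend invasive branches over days in growth medium. MDA-MB-231 cells suit both assays, but only the first requires a prompt response to one directional cue.

We should ask whether knockdown simply makes the cells sick. Explaining a two-thirds reduction within 18 hours would take substantial death, which is hard to reconcile with normal colony number and size after five days. A vulnerability specific to starvation remains possible but unlikely, and agreement between two hairpins argues against an off-target effect.

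We should also ask whether the 3D assay could miss a defect. A stellate score is a yes-or-no endpoint, so slower cells may still qualify by day five, helped by other growth factors, Rap1B or the remaining 20% of Rap1A. That could hide a moderate slowing, although it would not invalidate the Transwell result. Wholesale loss of knockdown in stable lines over five days is less likely, and a blot of recovered colonies would check it.

Our likeliest explanation is that Rap1A is limiting for rapid LPA-driven migration, or the adhesion supporting it, while growth and stellate outgrowth tolerate this knockdown. Next we should compare coated and uncoated filters with no LPA, LPA below, equal LPA on both sides, and another attractant such as EGF. A similar deficit on uncoated filters would point to migration or adhesion, while a deficit confined to LPA would point to its signalling. We can then measure outgrowth distance over time in low-serum 3D cultures with and without LPA, and confirm specificity with hairpin-resistant Rap1A.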